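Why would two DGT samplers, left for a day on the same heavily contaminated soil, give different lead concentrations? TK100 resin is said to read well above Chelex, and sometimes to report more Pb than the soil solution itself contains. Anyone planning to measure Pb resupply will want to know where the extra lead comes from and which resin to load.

TK100 reads about three to ten times higher. The likely reason is that it trades protons for cations, acidifying nearby soil and releasing sorbed Pb. Differences in elution, recovery correction or run could account for a threefold gap, but mobilization best explains readings above the soil solution concentration.

1. Start with Chelex for resupply, because it is the best first choice, although not proven to give the true value.
2. Before interpreting TK100 Pb or blaming it for a gap, deploy both in a stirred, pH-buffered Pb standard and correct any calibration error. This exposes offsets unrelated to soil.
3. Pair them in your soil and measure pH at each face. A gap with acidification at TK100 favours Chelex, a gap without it leaves the cause open, and agreement permits either.
4. Avoid a fixed conversion, because the gap persists even in calcareous soil and weak buffering may widen it.
5. Choose TK100 for Sr and combined Sr and Pb isotope work, because Chelex reads Sr roughly 5–30 times lower.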